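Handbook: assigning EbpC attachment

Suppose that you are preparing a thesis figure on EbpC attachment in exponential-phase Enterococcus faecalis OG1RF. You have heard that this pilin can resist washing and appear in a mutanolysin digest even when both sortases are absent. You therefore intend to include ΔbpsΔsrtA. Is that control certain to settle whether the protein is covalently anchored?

No. The control is necessary, and it can support sortase dependence, but it does not prove a bond and the strains may look alike. Mostly monomeric EbpC in this mutant stays out of the medium and mild washes yet appears in the digest. Including the mutant keeps you from mistaking that pattern for anchoring.

1. Grow OG1RF and the double mutant in parallel. Both deletions matter, because ΔsrtA alone retains the pilus sortase.
2. Keep the medium from each, because unanchored protein may be shed.
3. Wash separate aliquots with 0.5% SDS for 90 minutes at 25 °C, with 1 M LiCl for one hour at 42 °C, and with buffer as a baseline. The LiCl treatment can recover protein that SDS leaves behind, although the differing time or temperature could be responsible.
4. Digest another aliquot with mutanolysin in 0.5 M sucrose with protease inhibitors. Sucrose supports the cells osmotically, and the inhibitors limit degradation.
5. Blot all fractions from both strains together at equal cell equivalents (optical density × culture volume), so that loading cannot imitate a shift.
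6. Probe a known wash-extractable protein, since an empty lane means little if the wash failed. Also probe a cytoplasmic marker and correct any lysis, which would contaminate the fractions.
7. Compare the strains. A shift into the mutant's medium or washes supports sortase-dependent anchoring despite any remaining digest signal. Polymers that wash gently off intact cells are not covalently wall-bound.
8. Where the strains match and the thesis needs a covalent claim, first test retention on purified walls after boiling in SDS. Direct proof takes chemical evidence, such as a peptidoglycan-linked peptide identified by mass spectrometry.

In the legend, reserve "sortase-dependent anchoring" for material that shifts, and call the rest tightly cell-associated and released by wall digestion.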